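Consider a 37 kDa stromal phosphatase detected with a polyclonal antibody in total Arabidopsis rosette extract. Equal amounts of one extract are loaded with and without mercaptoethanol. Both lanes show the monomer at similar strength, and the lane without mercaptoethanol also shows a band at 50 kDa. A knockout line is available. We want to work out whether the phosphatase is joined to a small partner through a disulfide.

The signal at any position is the sum of specific and nonspecific binding. At 50 kDa, write S = C + bR. Here C is signal from a target complex, R is the amount of Rubisco large subunit, and b is its nonspecific signal per unit amount. Because R is huge in leaves, even a small b matters.

Reduction removes C, so subtracting the reduced lane from the unreduced lane gives:

ΔS = C + R × (b_unreduced − b_reduced).

The usual reading equates ΔS with C, which assumes that b stays constant. But b can rise without reductant, producing a band even when C is zero. The evidence for that rise is narrow and its size is unknown, so it must be checked with each antibody.

To locate R, overlay the signal on a total protein stain, and provisionally assign a band of matching position and shape to Rubisco. To set C to zero, run equally loaded knockout extract without reductant. A band that persists is off-target.

Finally, a real complex consumes monomer. The unchanged monomer here therefore favors background, although unequal transfer or detection could conceal a loss.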